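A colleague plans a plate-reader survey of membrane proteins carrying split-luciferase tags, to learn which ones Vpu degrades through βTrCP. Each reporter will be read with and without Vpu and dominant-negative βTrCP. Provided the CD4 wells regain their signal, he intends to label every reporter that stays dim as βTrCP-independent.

Those labels would be unsafe. The construct can rescue CD4 while missing other Vpu effects that require βTrCP, and whatever the reason, the same follow-up applies. He should retest dim reporters with MLN4924 and, in separate wells, dominant-negative Cullin1, keeping matched controls. Where either restores signal, he should remove both βTrCP paralogs and resupply each alone, making sure to include βTrCP2, which Vpu favours for CD4 and tetherin. I would approve the survey with those additions, scoring reporters as dependent when knockout largely prevents their loss and add-back reinstates it.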